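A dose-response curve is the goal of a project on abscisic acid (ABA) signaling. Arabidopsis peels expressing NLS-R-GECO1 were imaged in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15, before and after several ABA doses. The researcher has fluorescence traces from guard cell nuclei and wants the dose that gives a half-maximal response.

Arabidopsis guard cell nuclei can show repeated Ca²⁺ fluctuations with just 20 µM external CaCl₂, even when potassium is high.

**Why would fitting the existing traces mislead?**

Buffer-driven peaks would be credited to ABA, making weak doses look effective. Baseline activity also inflates resting fluorescence and compresses normalized responses. Both signals are irregular, so subtraction cannot cleanly separate them.

**How should the series be repeated?**

Open stomata in the complete solution for three hours under light. Then omit CaCl₂ for a five-minute baseline and 45 minutes of ABA, taking frames ten seconds apart. End with five minutes of 100 mM CaCl₂ to test the sensor. Support for this approach is limited, so run full-length vehicle controls in both solutions and verify that ABA still works without added calcium.

**What should be fitted?**

Normalize each trace as y = (F − F₀)/F₀, using its baseline mean for F₀. Sum (y₁ + y₂)(t₂ − t₁)/2 across successive frames, fit these areas against log dose, and read off the midpoint.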